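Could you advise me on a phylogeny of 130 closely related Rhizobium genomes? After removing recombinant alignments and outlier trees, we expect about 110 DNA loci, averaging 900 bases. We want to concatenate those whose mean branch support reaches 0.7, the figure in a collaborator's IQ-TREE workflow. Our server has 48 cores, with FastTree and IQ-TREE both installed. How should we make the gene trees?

Start from where your cutoff comes from. A threshold takes its meaning from the method it was set with. Feed it numbers from a method that scores more generously, and it admits weaker material while appearing to enforce the same standard.

Yours was set for IQ-TREE's SH-aLRT supports. Among close bacterial relatives, FastTree's SH-like values come out much higher, probably because a fixed, poorer-fitting model overstates support. At 0.7, expect FastTree to pass nine loci in ten or more, against about half for IQ-TREE. You would think you had reproduced your collaborator's selection when you had hardly selected at all.

So use IQ-TREE in fast mode, with 48 loci running at a time:

`iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`

Allow roughly five times as long as a FastTree workflow, which should still mean hours on your server. If that is too slow, shorten the list of models with `-mset`. Add up each tree's internal supports, divide by their number, counting the zeros, and then by 100. Apply 0.7 to that score.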